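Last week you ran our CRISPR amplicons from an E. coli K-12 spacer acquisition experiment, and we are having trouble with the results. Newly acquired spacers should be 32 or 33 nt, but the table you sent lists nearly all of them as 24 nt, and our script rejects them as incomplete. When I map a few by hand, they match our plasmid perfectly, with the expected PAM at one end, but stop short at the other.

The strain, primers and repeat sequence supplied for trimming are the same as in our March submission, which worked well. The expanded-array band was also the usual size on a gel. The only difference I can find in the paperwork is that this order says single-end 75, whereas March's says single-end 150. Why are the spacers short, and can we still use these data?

The shorter reads are almost certainly the cause. If the primer, leader, repeat and any inline barcode take up 51 bases, a 75-base read ends 24 bases into the new spacer. That fits the intact PAM end and normal band, so the spacers themselves should be full length. To confirm, look at a few raw reads, which should end inside the spacer without reaching the next repeat.

You can still use the data, because 24 nt is usually enough to identify the source. Map the fragments against both the plasmid and your host genome, keep unique matches, and extend each from its truncated end to 32 or 33 nt, following your March convention for the PAM-derived base. Label these sequences as inferred and run them through your script. Count ambiguous matches separately, particularly if both references carry lacI.

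Spacer source, strand, abundance and PAM usage should all be recoverable. You can validate this by cutting the March reads to 75 bases and comparing the reconstructed spacers with the originals.

These reads cannot show true spacer lengths, changes at the far end or additional spacers in the same array. If you need those, ask us to resequence any remaining library at single-end 150, or with longer reads for multiple acquisitions.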